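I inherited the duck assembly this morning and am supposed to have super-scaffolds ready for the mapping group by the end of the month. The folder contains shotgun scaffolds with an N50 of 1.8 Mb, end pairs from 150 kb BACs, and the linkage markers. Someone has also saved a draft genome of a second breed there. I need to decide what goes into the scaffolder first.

My first question is whether these clones would hop over neighboring scaffolds. With pieces of around 30 kb they would, leaving interleaved chains and a bloated assembly, and I would first borrow order and orientation from the second breed. But my N50 is twelve times the insert length, so links between sizable scaffolds should connect true neighbors. That draft can stay in the folder. I'll load the uniquely placed BAC pairs, require two agreeing clones per join, and check total span and marker order before handing over.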